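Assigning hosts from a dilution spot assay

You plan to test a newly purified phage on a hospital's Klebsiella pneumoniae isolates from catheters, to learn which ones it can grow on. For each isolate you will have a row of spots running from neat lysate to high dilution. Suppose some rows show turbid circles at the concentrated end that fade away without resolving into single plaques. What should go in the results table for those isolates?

The plate cannot decide these entries. Such clinical isolates usually fail to amplify the phage, but some increase its titre in broth, for reasons that remain unsettled. Test each one as follows.

1. Inoculate exponential-phase cells in LB with 0.1 phage per cell, and determine the initial titre.
2. Set up controls containing phage only, isolate only, and phage plus propagation strain.
3. After 24 hours at 37 °C and 110 rpm, clear the cultures of cells and count plaques on the propagation strain.
4. Repeat independently. Treat a consistent rise beyond titration error and any phage-only change as a working positive, including rises below tenfold.

If the propagation strain gives no increase, run the test again. If the isolate-only control gives plaques, establish what the progeny are before making an entry. A positive does not show that the phage suppresses growth, which takes killing curves.

Enter positives as hosts marked "amplifies in broth", distinct from plating results. For negatives, write "no amplification detected under these conditions" and exclude them from the host range.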